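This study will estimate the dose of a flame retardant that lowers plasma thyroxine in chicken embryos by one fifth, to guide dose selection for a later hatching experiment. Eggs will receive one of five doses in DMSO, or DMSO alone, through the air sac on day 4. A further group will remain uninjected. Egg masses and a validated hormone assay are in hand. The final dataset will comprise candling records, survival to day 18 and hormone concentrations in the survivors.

Because thyroxine is measured only in survivors, deaths caused by handling would reduce precision and could bias the estimate. Dosing whole trays before sealing is therefore ruled out. Minutes spent upright reportedly increase deaths, probably because the embryo floats directly below the solvent, and adjustment afterwards cannot recover the missing hormone values.

1. **Preparation will precede all dosing.** Eggs will lie horizontally at 37.5°C and 60% humidity. Viable eggs will be candled, marked and randomised to an interleaved order. Labels, molten paraffin and solutions will be ready, with concentration (µg/µl) calculated as dose (µg/g) × egg mass (g) ÷ 20 µl.
2. **Each egg will be horizontal before the next is handled.** The operator will disinfect, drill over the air sac, deliver 20 µl onto the unpierced inner membrane, seal and lay the egg down within seconds. Only then will the elapsed time be logged. Incubation will resume horizontally in random positions, with turning every six hours.
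3. **A pilot will check the technique.** The orientation effect is supported only by practical experience, and its magnitude is unknown. Vehicle and uninjected eggs will be followed by candling. Vehicle mortality far above a tenth by day 18 will trigger a review of upright time and membrane damage, then a trial of less volume.
4. **Survival will be examined first.** Deaths and upright times will be tabulated by group. Where longer waits coincide with more deaths, those deaths will not be attributed to the compound without a repeat.
5. **Exposure will be verified.** The compound will be measured in plasma or tissue from a few embryos per dose, since poor passage through the membrane could flatten the response.
6. **The target dose will then be estimated.** A curve of thyroxine against dose will give the dose corresponding to 80% of the vehicle mean, with a confidence interval. It will be reported with and without any delayed eggs.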